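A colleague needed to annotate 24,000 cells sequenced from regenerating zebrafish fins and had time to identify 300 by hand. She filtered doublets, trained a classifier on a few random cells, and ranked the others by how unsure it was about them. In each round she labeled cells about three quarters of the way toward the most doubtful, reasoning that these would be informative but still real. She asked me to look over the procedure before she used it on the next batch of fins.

The selection rule needs to change. A narrow band around the 75th percentile of uncertainty sounds prudent, but on doublet-filtered data you should expect it to train a worse classifier than random picks would. Labeling the most uncertain cells generally beats both. One untested explanation is that the band misses the rare types and hard boundaries in the tail while also giving up the breadth of a random sample.

I recommend this procedure for the next batch.

1. Keep doublet removal as a separate first step.
2. List the expected fin cell types and their markers. Cycle through the types, each time labeling the remaining cell with the highest mean marker expression, until you have about 20. This covers more types than a random start.
3. Fit a random forest on about 20 principal components. It usually chooses better training cells than logistic regression.
4. For every unlabeled cell, calculate the entropy H = −Σ p log₂ p over its predicted class probabilities.
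5. Label the ten cells with the highest entropy, refit, and repeat until you reach 300. If a selected cell looks like an artifact, reject that cell alone.
6. Tally the types selected. A missing type that resembles a labeled one may never look uncertain.

If you have annotated fin data, compare this procedure with random selection at equal budgets over about ten train-test splits, scoring held-out balanced accuracy. The order of the strategies is better established than the distance between them. Put any gentler cutoff, even the 95th percentile, through the same check.

No strategy wins everywhere, and even sampling from clusters grouped by marker-assigned type is sometimes competitive. This advice also assumes dependable labels and reasonably clean data. It does not settle what happens with heavy doublet contamination, or when you sample from everything above a percentile.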